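If you studied algae, you'd assume that rinsing them in saline leaves only internal selenium. But selenite from the medium stays stuck outside, enters the extract, and makes the cells seem to contain more than they do.

A virologist can be similarly fooled by host RNA that purifies alongside virus shells and resists digestion. It looks packaged, yet virus-free cells yield such RNA too. Neither method distinguishes "with" from "within".

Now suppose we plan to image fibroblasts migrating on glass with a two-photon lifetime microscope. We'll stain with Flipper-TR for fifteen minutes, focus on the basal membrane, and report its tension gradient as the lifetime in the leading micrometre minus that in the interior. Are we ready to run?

We're sampling where one structure adjoins another, and unresolved neighbours get counted together. Our clinging selenite, our unpackaged RNA, is the upper membrane curving through the focus. On glass it reads about 0.25 ns higher than adhered membrane. That's probably why confocal images show a high-lifetime rim, one or two micrometres wide, even with actin arrested. With two-photon optics I'd suspect the same, and it could double our answer.

So we aren't ready. No rinse removes this neighbour, but we can borrow the virologist's idea of a matched control. Profile the retracting rear, where a rim should fade within a few micrometres. Drop that distance from the front too, and fit the steady decline that continues to about ten micrometres. Report that slope.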